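How long must one wait before a negative result means anything? In mice given a tumor self-antigen in a viral vector, the reaction to the vector peaks in a week or so. Killer T cells against the antigen can take weeks longer, and an early harvest can miss them.

With the DNA-damaging drug illudin S, the scale is hours. A vulnerable mutant copies its DNA at nearly full speed when the drug is washed out, and falters afterward, probably because lesions form only after drug activation. Both measurements can end before the thing sought has developed.

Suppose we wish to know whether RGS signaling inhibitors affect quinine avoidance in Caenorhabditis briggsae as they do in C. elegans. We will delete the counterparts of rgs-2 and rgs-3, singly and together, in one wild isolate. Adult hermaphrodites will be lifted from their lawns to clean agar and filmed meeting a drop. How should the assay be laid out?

Unfamiliar strains are being scored after a change of conditions, so any that settle slowly risk being called unresponsive. Leaving the lawn is the counterpart of dosing, and the drop is the harvest. In C. elegans, single mutants shift from apparent deficiency to hypersensitivity by 30 minutes, and the double only by 45 to 60. A similar lag in C. briggsae is just a suspicion, but it could pass for a species difference in gene function.

Since the sign of the result may change, one later reading will not suffice. Test separate animals of each genotype at 10, 30, 45 and 60 minutes, using buffer and, initially, 1 and 10 mM quinine. Compare each point with wild-type C. briggsae deprived equally long, and lengthen the series for any mutant still unresponsive or improving.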